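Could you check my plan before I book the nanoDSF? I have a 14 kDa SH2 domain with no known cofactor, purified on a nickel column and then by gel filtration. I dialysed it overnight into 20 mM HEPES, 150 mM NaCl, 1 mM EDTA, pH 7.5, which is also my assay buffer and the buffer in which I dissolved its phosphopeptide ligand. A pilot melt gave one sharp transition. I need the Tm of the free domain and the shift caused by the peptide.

Most people would first melt the stock as it stands, with and without peptide, and that is the right plan here.

A direct melt can mislead when surface histidines or carboxylates have captured metal from a column, reagent or ligand stock. Metal bound to the folded state raises Tm, even in a protein with no known metal site. In a buffer without a chelator, you would therefore compare untreated samples with Chelex-treated ones. Your domain, however, was dialysed into 1 mM EDTA and will be melted in it, and the peptide is in the same buffer. Exchangeable trace metal is already sequestered, so you can go ahead.

1. Check that dissolving the peptide has not changed the pH of its stock.
2. Prepare the domain alone and with peptide at the same protein concentration.
3. Melt both in triplicate at one ramp rate.
4. Calculate the shift as Tm(with peptide) − Tm(alone).

Report the baseline and shift with their scatter, the peptide concentration and the full buffer composition.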